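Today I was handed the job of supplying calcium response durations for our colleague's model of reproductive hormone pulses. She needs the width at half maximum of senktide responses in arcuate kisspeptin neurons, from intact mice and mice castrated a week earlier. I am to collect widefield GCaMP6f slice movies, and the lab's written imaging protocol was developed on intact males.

Rushing this could give her falsely wide responses, because clipping lowers the apparent half maximum. Castration can make these cells severalfold brighter at rest despite apparently similar indicator levels, so our protocol may saturate the camera during stimulation. The magnitude is uncertain, so I will first test both groups with the strongest senktide dose. If one setting cannot serve both, I will fix exposure and gain and match baselines through illumination, starting with the 90th-percentile intensity below about 30% of range. I will record the power and measure widths only from unsaturated recordings.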